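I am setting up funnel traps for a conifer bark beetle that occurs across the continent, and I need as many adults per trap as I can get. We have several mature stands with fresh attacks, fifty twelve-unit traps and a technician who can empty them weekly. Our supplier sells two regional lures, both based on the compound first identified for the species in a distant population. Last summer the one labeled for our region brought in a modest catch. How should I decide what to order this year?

Start with what your own beetles emit. Pheromone blends can vary geographically, so even an established regional lure can be mismatched. Comparing the two products alone cannot expose a problem with the ingredient they share. For spruce beetle in New Brunswick, for instance, expect several times the standard Atlantic lure's catch from a locally matched blend of MCOL, seudenol and spruce terpenes, which omits the classic component, frontalin.

1. Find a pheromone production profile for your population, or have a chemist analyze volatiles from local beetles boring in host logs.
2. Build blends that match it, even if that means dropping the best-known compound. This step matters most, because a trial can only pick among the blends you offer. Include your leading blend both with and without that compound, so that you can isolate its effect.
3. Add both commercial lures, and use the same host terpenes in every treatment.
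4. Lay out ten randomized complete blocks in the attacked stands, with traps at least 15 m apart. Your fifty traps allow five treatments.
5. Identify the catch and sum each trap's counts by species and sex. Count predators too. If a collection is lost, drop that date for its whole block so that no lure is penalized.
6. Fit the Poisson mixed model count ~ lure + (1 | block) and check for overdispersion, switching to a negative binomial model if needed. Test lure by likelihood ratio, then use Tukey-adjusted contrasts.
7. Divide your target count by the winner's catch per trap to size your order. If you need both sexes, use the scarcer one.

The spruce beetle evidence is geographically narrow and does not guarantee a gain in your species. Repeat your comparison in another stand or season before committing to a large order.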